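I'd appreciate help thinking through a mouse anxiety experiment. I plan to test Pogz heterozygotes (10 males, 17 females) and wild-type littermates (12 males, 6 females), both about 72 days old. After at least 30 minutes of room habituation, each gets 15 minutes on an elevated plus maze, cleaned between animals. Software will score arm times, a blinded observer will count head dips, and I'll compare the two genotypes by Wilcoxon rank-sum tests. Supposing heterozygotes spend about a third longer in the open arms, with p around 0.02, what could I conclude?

The first thing I notice is the sex imbalance: 63% of the heterozygotes are female, against 33% of the wild types. If females explore the open arms more, pooling would favour the heterozygotes even without a genotype effect. But how large would that sex difference need to be? With a gap of only 30 percentage points in composition, females would need nearly three times the male open-arm time to produce a one-third difference in means. Sex differences on this maze are usually much smaller and vary in direction. If females spent roughly 20 to 30% longer there, I would get a spurious increase of about 6 to 8%. That could trim the effect and weaken the p value, but it is unlikely to account for the result.

I also wonder whether the heterozygotes might simply move more. General activity raises entries and distance more directly than it shifts the division of time between open and closed arms, so it would take a fairly marked change to explain this. Nothing described suggests one, and I can check distance and closed-arm entries in the same recordings. More head dipping would support greater exploration of the exposed arms, although dips partly follow from time spent there.

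I would conclude that Pogz heterozygotes show moderately reduced open-arm avoidance, consistent with lower anxiety-like behaviour in this test. I would report the effect with its confidence interval, plot the sexes separately, and confirm it with a sex-stratified rank test or a model containing genotype and sex, expecting a similar or slightly smaller difference. With only six wild-type females, I couldn't say much about whether the effect depends on sex, and the maze alone wouldn't distinguish reduced fear from altered risk assessment.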